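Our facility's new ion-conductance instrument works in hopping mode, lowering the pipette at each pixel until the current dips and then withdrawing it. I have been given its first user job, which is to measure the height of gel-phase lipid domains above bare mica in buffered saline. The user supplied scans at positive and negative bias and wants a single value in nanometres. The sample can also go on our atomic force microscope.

Each hop still stops at a current threshold, so I expect the stopping distance to be longest over uncharged surfaces and shorter for either charge sign. Averaging biases would then leave the lipid and mica unequally offset. Their difference should instead report charge contrast, roughly linearly.

I will get the requested height by force microscopy at about 100 pN. The charge behaviour is established for continuous feedback and only expected for hopping, so I will check that any lipid-on-lipid steps, where stopping distances should cancel, match across biases and instruments.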